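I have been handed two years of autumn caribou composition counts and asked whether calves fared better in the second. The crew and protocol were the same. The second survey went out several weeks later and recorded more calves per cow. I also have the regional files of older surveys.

My instinct is to call the later count conservative, but observed ratios can rise through autumn despite deaths, possibly because mothers join visible groups late. Evidence for that is regional, so I'll check our files. I'll regress ratio on day and year, with random herd intercepts, keeping growth and decline periods apart. Then I'll subtract the daily slope times the extra days from the later ratio, repeating at both confidence limits and including sampling error. If the gain could vanish, I'll report that improved survival is not established.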